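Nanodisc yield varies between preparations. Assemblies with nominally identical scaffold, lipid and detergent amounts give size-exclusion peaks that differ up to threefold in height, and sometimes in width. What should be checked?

Suspect the lipid actually delivered first, since small ratio errors change both yield and width. Check in this order:

1. Chloroform stocks evaporate and films can dissolve incompletely. Assay phosphate, dry thoroughly under vacuum, and dissolve until clear in cholate at twice the lipid concentration.
2. Detergent removal varies with bead condition. Weigh washed, damp beads (0.5 to 0.8 g/ml), and fix the time and temperature. If you use methyl-β-cyclodextrin instead, cool assembly gives lower, broader peaks even with fluid DOPC or DOPS. Prewarm, assemble at 30 °C for 10 to 15 minutes, then chill. For other lipids, compare temperatures on empty discs.
3. Scaffold can aggregate or degrade. Spin after thawing, remeasure A280 and run a gel.
4. Filters, concentrators and injection loops lose sample. Compare A280 before and after each step.

Compare peak areas on your existing traces. Constant area means broadening, so test the column with a standard. Extra void material suggests excess lipid, while a late scaffold peak suggests too little. Single-use aliquots of lipid and scaffold prevent much of this.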